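Putting a gene back into a mutant is meant to prove that its loss caused the defect. Bacteriologists often switch the replacement on with a sugar. But in some metabolic mutants the sugar alone restores the trait, galactose probably by bypassing the blocked step. Whenever a treatment's helper is missing from the control, the helper's work can be credited to the treatment.

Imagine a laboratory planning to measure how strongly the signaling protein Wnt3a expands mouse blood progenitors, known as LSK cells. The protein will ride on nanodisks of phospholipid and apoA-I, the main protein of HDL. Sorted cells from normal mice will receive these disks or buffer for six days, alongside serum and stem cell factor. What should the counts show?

Wnt3a stands where the gene did, and the disk where the sugar did. Expect more cells with disks, and a difference that overstates Wnt3a's share.

That direction has to be learned by experiment, since HDL restrains progenitors in fat-fed mice. Limited evidence shows that in cultures like these, empty disks raise both total and absolute LSK counts. The reason is unknown, and β-catenin, Wnt's usual messenger, is not detectably stabilized. The laboratory should add empty disks at the same lipid and apoA-I doses, on the same feeding schedule. Dividing the loaded-disk counts by the empty-disk counts then gives Wnt3a's added effect.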